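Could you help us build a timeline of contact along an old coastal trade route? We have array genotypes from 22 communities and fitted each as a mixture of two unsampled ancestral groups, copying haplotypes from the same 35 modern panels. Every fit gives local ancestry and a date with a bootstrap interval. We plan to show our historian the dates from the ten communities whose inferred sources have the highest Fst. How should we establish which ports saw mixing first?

First change how you choose the dates. The model separates sources through their donors, so high source Fst can accompany poorly resolved segments. For reconstructed sources a and b, with F denoting Fst, average over panels p:

Rst = mean of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

Rank all 22 fits by this contrast, which is a modest guide with no established cutoff. Limited evidence suggests that the lowest-ranked fits can give much too recent dates despite tight intervals. Date those communities by an independent method before ordering the ports.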